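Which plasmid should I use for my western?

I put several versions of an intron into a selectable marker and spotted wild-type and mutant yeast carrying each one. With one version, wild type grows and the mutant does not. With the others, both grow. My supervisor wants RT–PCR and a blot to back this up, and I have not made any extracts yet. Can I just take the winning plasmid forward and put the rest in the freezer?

All-or-none growth arises when splicing falls on either side of the small amount cells need. That amount can be too little for a band, so your winner may look nearly blank in both strains.

Keep the others. Run RT–PCR and blots on every version in both strains, with the most efficient as a detection control. For those assays, pick an intermediate version whose product is clear in wild type and reduced in the mutant, even if both grow. Keep the weak version for plates, and show the series together.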